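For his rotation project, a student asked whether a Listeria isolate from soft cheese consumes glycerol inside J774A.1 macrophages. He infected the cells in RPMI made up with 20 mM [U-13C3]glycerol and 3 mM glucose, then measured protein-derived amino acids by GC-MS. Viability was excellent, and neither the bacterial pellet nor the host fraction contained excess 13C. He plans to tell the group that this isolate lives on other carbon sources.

Repeat the infection with no glucose in the labelling medium, and limit labelling to about six hours. As little as 2.5 mM can prevent glycerol from labelling either these macrophages or their Listeria, however well the cells look. That warning rests on a single mixture, so keep the present recipe as a comparison. The blank host fraction suggests failed delivery, which leaves the isolate's diet unknown.

He should expand the cells with glucose, wash them at infection, and supply glucose-free RPMI containing 20 mM [U-13C3]glycerol and 2 mM glutamine. Subsequent changes must also lack glucose. The short exposure is what protects the host, and he can verify this by comparing viability and bacterial counts with a glucose-fed infection.

He should also run a reference wild type and again measure host and bacteria separately. In that control, expect roughly a tenth of bacterial alanine carbon to be labelled, against a percent or two in the host. An unlabelled cheese isolate suggests a strain difference only once the host and the reference both carry label.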